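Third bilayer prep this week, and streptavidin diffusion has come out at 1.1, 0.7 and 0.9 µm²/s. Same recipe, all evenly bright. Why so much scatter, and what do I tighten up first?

That scatter is fairly ordinary. Your values average 0.9 µm²/s with a standard deviation of 0.2, which is reasonable for streptavidin on a fluid supported bilayer. Three preps can't tell you whether the membranes really differ, so first measure five or more spots on one. If those vary as much, work on the measurement. If they agree closely, work on the prep.

Assuming this is FRAP, start with the bleach radius, because a 10% error there becomes about 20% in the diffusion coefficient. Measure it from the first postbleach frame, keep the bleach shorter than a tenth of the recovery half-time, correct against an unbleached region and record through to the plateau. Let the sample reach the same temperature each time.

On the prep side, protein coverage is the likeliest variable, since crowding and the number of biotins bound both affect mobility. Fix the concentration, incubation time and rinsing, spin the stock, and use around 0.1–0.5% biotin lipid if you can. Next comes the glass, which should be cleaned identically and used after the same delay.

A trace of lipid dye in a second colour separates these. If lipid and protein slow together, suspect the surface or temperature, whereas protein slowing alone points to coverage. With mobile fractions above about 90%, I'd carry on and run any comparisons side by side on the same day.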